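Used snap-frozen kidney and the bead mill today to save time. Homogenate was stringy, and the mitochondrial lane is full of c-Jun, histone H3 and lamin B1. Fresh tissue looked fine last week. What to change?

Go back to fresh kidney and a Dounce or Potter homogenizer. Freezing damages membranes and the bead mill breaks nuclei, so the stringiness was almost certainly released DNA. Chromatin and nuclear fragments then pellet with the mitochondria, which explains all three markers appearing together.

Mince the tissue in about ten volumes of ice-cold 250 mM sucrose, 10 mM HEPES and 1 mM EGTA at pH 7.4, and give it roughly five to ten gentle strokes. Clear twice at 800 × g for 10 minutes, leaving some liquid above each pellet, then collect mitochondria at 8,000 to 10,000 × g for 10 minutes and wash once or twice. The homogenate should pipette without threads, and H3 and lamin B1 should return to last week's levels. If time is the problem, hold the kidney in cold buffer for up to an hour or so, and freeze the finished pellets for blotting.

If you must use frozen tissue, thaw it in cold buffer, Dounce gently and add a Percoll gradient, expecting lower yield and leaky mitochondria. DNase reduces viscosity but won't remove lamina fragments.

I wouldn't use today's prep for any localization claim, though leftover homogenate is fine for total protein blots.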